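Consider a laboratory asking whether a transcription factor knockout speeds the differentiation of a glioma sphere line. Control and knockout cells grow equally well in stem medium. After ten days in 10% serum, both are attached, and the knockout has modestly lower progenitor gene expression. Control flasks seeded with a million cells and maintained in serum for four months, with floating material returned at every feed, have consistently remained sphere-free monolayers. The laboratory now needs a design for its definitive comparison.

The controls have spent four months in serum without making new spheres, although the flasks were well populated and nothing floating was discarded. An ordinary short differentiation time course is therefore appropriate.

Early endpoints mislead in lines, including some H3K27M gliomas, whose rare resistant cells survive weeks of death and then rebuild spheres. Such lines need a sphere count at weeks four to five and separate analysis of floating and attached cells. This line produces no late spheres, so that count would be zero in the controls and would say nothing about the gene. Proceed as follows.

1. Dissociate control and knockout cultures of similar passage that have been grown only in stem medium. Include knockout cells carrying a guide-resistant copy of the gene.
2. Confirm loss and restoration of the protein, and save baseline RNA.
3. Plate equal numbers of viable cells in DMEM/F-12 with 10% FBS, omitting B27 and growth factors. Multiwell plates are adequate because the measurement concerns the bulk population. Maintain matching wells in stem medium.
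4. Photograph and harvest wells on days 3, 7 and 10. Record viable cell numbers, since unequal death or crowding can alter marker levels.
5. Measure progenitor transcripts such as OLIG1, together with differentiation markers suited to the line, against stable reference genes. Each monolayer can be harvested as one sample.
6. Stain companion wells and score ten random fields without knowing the genotype. Divide marker-positive cells by total cells to obtain the positive fraction.
7. Perform three independent experiments and compare the changes from baseline, treating each experiment as one replicate.

Earlier loss of progenitor markers and earlier gain of differentiation markers, at least partly reversed by rescue, support a role in slowing differentiation. If the effect remains modest, report it as modest.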